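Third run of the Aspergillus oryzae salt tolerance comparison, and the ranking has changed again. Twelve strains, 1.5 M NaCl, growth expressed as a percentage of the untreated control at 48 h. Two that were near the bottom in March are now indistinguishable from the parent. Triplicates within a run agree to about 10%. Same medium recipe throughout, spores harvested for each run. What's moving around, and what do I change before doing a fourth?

My best bet is the spores. Their age and condition affect how quickly they germinate in salt, and a single 48 h reading confuses that lag with growth rate. Your triplicates share a harvest, so they can't reveal this.

1. Standardise the inoculum. Start every strain from frozen stock, harvest at the same age (say seven days at 30°C), filter, count and use that day. If you've been subculturing since March, those two strains may also have adapted or been mixed up, so compare them with the original stocks.
2. Replace the single endpoint. Measure daily for five to seven days and compare growth rate and lag separately. Check the raw controls too, since any that plateau by 48 h distort the percentages.
3. Control evaporation, which raises the salt concentration. Fix the medium volume, age and drying time, and randomise incubator positions.

Before a fourth full run, test the parent and those two strains using three independent spore preparations each, on one batch of medium. Differences between preparations implicate the spores, while agreement points towards medium or incubation. If lag remains erratic, inoculate with plugs from young colony edges to bypass germination.

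Then express results relative to the parent within each run and treat runs as your replicates. Strains within 10 to 20% of each other may simply be tied.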